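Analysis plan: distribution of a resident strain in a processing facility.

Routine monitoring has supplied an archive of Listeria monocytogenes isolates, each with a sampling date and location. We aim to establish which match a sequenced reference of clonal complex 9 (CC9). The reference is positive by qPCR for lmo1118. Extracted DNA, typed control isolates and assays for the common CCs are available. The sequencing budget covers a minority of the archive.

An isolate will be excluded only when positively assigned to another CC. A negative CC9 result is insufficient, because lmo1118 can be missing from very close relatives of a reference that carries it.

1. We will rank the facility's known CCs by frequency, substituting those common in the sector if records are lacking, and inspect existing genomes for marker loss.

2. We will calibrate every assay on positive and negative controls at DNA concentrations similar to the samples. The cycle threshold cutoff will sit just above the early true-positive cluster. Intermediate signals will assign nothing, even if they pass a published cutoff, since a false assignment could remove a match.

3. All isolates will receive the CC9 assay, and positives will remain candidates.

4. Negatives will receive the other assays in rank order, leaving the screen only on a clear positive.

5. Isolates still unassigned will undergo species confirmation and have first call on sequencing. A few excluded isolates will also be sequenced to verify their assignments.

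6. Remaining capacity will go to marker positives spread over locations and dates. If funds fall short, we will sample both candidate groups and list unsequenced candidates as unresolved.

7. Matches will be called on genome-wide distance to the reference, whatever the marker result.

8. We will estimate the share of CC9 missed by the marker as Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the CC9 fraction among sequenced unassigned isolates. To separate deletion from PCR failure, we will search the missed genomes for lmo1118, including their reads, as the region can assemble poorly.

We assume no loss rate in advance, because high rates are documented for only one clone and marker. The additional assays will save less if many unexpected CCs occur, and will be omitted if sequencing every negative becomes affordable.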